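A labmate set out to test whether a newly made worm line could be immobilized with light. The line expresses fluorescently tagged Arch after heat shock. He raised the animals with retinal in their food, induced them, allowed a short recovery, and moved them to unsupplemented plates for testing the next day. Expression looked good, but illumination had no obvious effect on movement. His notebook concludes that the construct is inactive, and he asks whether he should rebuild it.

The construct has not yet had a fair test. What counts is whether retinal was in the diet once Arch had accumulated. Induced Arch does almost nothing at 3 hours and approaches full strength at around 12, but free retinal seems to become insufficient some 6 hours after feeding ends. It is tempting to expect a partial response from an upbringing on retinal, yet withdrawal during the first 3 hours generally leaves worms behaving as though they had never eaten it. The tag shines either way.

He should give the fluorescent animals food containing 500 µM all-trans-retinal for 3 hours and illuminate them again. Existing Arch can load in that time, so paralysis would clear the construct.

For the repeat, he should keep retinal available throughout recovery in the dark and score at 12–24 hours. Any move to unsupplemented plates should wait until 24 hours, since bound retinal then lasts at least a day. The depletion time is only an inference from sparse behavioral evidence, so he should include continuously fed and never-fed groups.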